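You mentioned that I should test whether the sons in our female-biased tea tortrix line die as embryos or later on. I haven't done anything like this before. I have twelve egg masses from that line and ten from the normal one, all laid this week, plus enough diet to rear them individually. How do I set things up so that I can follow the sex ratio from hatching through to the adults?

Keep each egg mass as a separate family, sex a sample at hatching, and rear the rest individually. The key is to count at every stage, so that missing sons can be matched to deaths.

Today, put each mass in a labelled, tightly closing dish with slightly damp paper. Keep both lines together at your usual conditions, or about 25°C with 16 hours of light. Photograph the masses to count the eggs, and check daily, as hatching takes roughly a week. Three days after it ends, count empty shells, undeveloped eggs and dead, black-headed embryos. Undeveloped eggs may simply be infertile.

On hatching day, randomly take about 15 larvae per mass for sexing. Tease each apart, fix briefly in 3:1 ethanol and acetic acid, stain with orcein, and look for the female's sex chromatin body in the largest nuclei. Practise on normal hatchlings and adults of known sex first, because a poor prep looks male. Try freshly dead embryos too, recording unreadable ones as unknown.

Move another 25 or so per mass into individual diet cups with a damp brush, giving about 550 cups. Use tight lids, since hatchlings escape easily, and mix the lines across trays. Check every two days, recording deaths by stage and escapes separately. Sex fresh corpses promptly, sex pupae by their genital openings, and confirm at emergence. For late larvae, use the gonads unless known females of that stage reliably show sex chromatin, since it becomes hard to see in some tortricids.

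Compare the lines using families as your replicates. If sons die as embryos, hatch should be as low as half the normal rate, with mostly female hatchlings. If they die later, hatch will be normal and hatchlings about half male, followed by extra larval or pupal deaths. These counts will usually answer the question even if the staining fails. Both early and late male killing occur in Homona magnanima, so inspect families separately, and freeze some casualties at minus 80°C for later bacterial and viral tests.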